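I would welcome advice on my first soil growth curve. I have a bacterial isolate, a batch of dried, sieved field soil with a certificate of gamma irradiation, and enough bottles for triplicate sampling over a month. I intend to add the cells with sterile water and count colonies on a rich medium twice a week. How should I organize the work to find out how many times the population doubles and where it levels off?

Build the experiment around showing that the colonies are your isolate. The certificate records a dose, and even a high one may leave tolerant bacteria alive in dry soil. Adding water lets them grow on the remains of killed organisms. Within a couple of weeks they could outnumber your cells and lower the plateau you want to measure. The frequency and size of this error are not well established, so let your own batch decide.

First, wet some soil, incubate it and plate it on several dates. Give the plates at least seven days, because slow growers are easily missed.

Second, if that test yields colonies, autoclave the bottled soil no more than a few days before inoculating, and repeat the test. For roughly 50 g of moist, irradiated soil per 500 mL bottle, try one 20-minute cycle at 123°C. Process all bottles identically, as autoclaving changes the chemistry.

Third, and above all, reserve replicate bottles that receive no cells. Match their moisture, temperature and handling to the rest, and plate them twice weekly to the very end. Note the smallest population you could have detected.

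Fourth, wash your inoculum to remove leftover medium, add it and plate immediately to establish starting recovery. Continue sampling until the curve flattens.

Fifth, verify the colonies. If your isolate has a resistance marker or uses an unusual carbon source, plate on the corresponding selective medium alongside the rich one, making sure the control soil gives no colonies there. Otherwise, run strain-specific PCR on examples of each colony type.

Sixth, multiply the total count N by the verified fraction f and compare it with the starting inoculant count N0, both per gram of dry soil. Net doublings are log2(fN/N0).

If the controls remain clear and the identities match, you can trust your rich-medium counts without further sterilization. With neither check, a rising curve does not show that your isolate grew.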